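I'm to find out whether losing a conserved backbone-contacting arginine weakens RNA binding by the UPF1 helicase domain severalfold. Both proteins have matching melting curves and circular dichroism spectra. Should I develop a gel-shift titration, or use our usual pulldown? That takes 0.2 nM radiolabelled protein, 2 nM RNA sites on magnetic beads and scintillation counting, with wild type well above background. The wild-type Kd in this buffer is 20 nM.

Misfolding is the obvious worry, but the matching spectra and melting curves argue against it.

What gives me pause is judging an activity under just one condition. If the signal is at its ceiling there, much can be lost unseen. A UPF1 mutant missing one contact can pull down almost normally, probably because the other contacts hold and micromolar reagents saturate binding. Labs differ on this, so at those concentrations I'd check by titration.

But saturation needs concentrations above Kd, and our sites are tenfold below it. With trace protein, the bound fraction is about 2/(2 + 20), or 9%. Halving the affinity gives about 5%, and a tenfold loss gives 1%. Whatever affinity the remaining contacts fail to preserve will show in the counts.

I'll run the usual pulldown and compare recovery as a fraction of input.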